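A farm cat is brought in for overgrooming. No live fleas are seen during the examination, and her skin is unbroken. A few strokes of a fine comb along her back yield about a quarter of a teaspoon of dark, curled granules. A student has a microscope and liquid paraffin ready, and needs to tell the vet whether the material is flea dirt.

Most people would first mount some granules in paraffin and examine them. When can that approach mislead?

It can mislead when a sample holds only one or two small fragments, as lightly contaminated dog brushings often do. These are easily overlooked among other debris, so half of such a sample should go on wet blotting paper, where dissolved blood makes a visible halo.

Does that difficulty apply to this cat?

It does not. The comb produced a quarter of a teaspoon of the suspect material, so the slide will be crowded with it and there is no rare particle to hunt for. Either test usually suffices at this level, and the two perform similarly in combed cats.

What should the student do?

The student should go ahead with microscopy, since colour to the naked eye does not establish identity. Remove the hair, mount a thin layer in paraffin and scan at ×40 total magnification with moderate light and a lowered condenser. Dark red, comma-shaped or round particles confirm flea dirt without a second test.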